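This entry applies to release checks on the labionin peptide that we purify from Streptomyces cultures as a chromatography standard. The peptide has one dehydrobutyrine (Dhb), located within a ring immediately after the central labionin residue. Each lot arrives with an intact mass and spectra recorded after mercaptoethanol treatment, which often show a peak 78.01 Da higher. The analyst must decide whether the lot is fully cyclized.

1. Never reject a lot on this peak alone. Labionin can activate adjacent Dhb despite the crowding, so correct material may become mostly adduct within five hours.
2. Confirm that iodoacetamide adds nothing and that ring fragmentation is suppressed, because both test closure independently.
3. Hydrolyze, derivatize and run LC-MS, because lanthionine plus dehydroalanine weighs the same as labionin.
4. Accept a single, steadily growing adduct once labionin is verified. Evidence for this activation is limited to one scaffold, so label a verified lot alongside to establish our peptide's normal behavior.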